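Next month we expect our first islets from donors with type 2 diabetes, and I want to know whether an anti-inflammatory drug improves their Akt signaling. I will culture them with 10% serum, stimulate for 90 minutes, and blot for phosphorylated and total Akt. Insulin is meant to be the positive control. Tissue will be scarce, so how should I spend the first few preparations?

Spend them on validating that control, because a flat insulin lane needn't mean diabetes-related resistance or a failed blot. Even in non-diabetic human islets in serum, IGF-1 alone can leave phospho-Akt flat at 90 minutes, while IGF-1 plus the sensitizer MSDC-0160 raises Thr308 and Ser473. Labs differ on this, and the rescue isn't established for insulin or diabetic donors.

Check by comparing vehicle, insulin, MSDC-0160 and both within each donor, normalized to total Akt. If neither insulin condition responds, test ligand and blot in responsive cells. Use insulin alone if it works reproducibly, or the combination if only that does.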